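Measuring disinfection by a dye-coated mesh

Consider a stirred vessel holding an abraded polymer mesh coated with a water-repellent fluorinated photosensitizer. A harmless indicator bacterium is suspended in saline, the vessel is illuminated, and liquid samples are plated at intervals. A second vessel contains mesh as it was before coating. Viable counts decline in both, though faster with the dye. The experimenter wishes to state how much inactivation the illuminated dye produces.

The usual correction subtracts the decline on untreated mesh, and its flaw is that cells in the test vessel never meet that surface. Rough polymer can take many bacteria out of suspension, apparently by adhesion. Although one might expect a hydrophobic layer to trap more, a fluorinated coating can almost remove this loss. The correction then understates inactivation.

Each surface must instead be compared with itself. Run both meshes in light and darkness, with three or more replicates under otherwise identical conditions, and express each decline as L = log10(initial count / final count). Calculate lit minus dark L for each mesh. Subtract the untreated difference, which measures lamp or heat damage, from the coated difference. Provided the losses act independently, the remainder is the photosensitized effect.

When the coated dark loss and the untreated difference are both negligible, the full reduction counts, however much the untreated mesh retains. Reduced adhesion rests on limited evidence from liquid counts, so always measure the coated dark loss. If it is large, plate the attached cells too.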